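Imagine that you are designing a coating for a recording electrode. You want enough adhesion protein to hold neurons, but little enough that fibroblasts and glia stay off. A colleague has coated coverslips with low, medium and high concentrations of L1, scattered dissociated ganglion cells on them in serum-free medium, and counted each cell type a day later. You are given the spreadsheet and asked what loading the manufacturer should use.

A cell counted on coated glass need not be holding on to the coating. Cells appear to put down proteins of their own, and even a few cells, in one day, without serum, can attach and grow enough to bury the differences you need. Your spreadsheet could hide a perfectly good selective range. Laboratories disagree about how general this is, so try your own cells on untreated glass.

To choose a loading, you must make L1 the only foothold. Take a hexagonal lattice of 5 nm gold dots and fill the space between them with polyethylene glycol, which resists protein adsorption. Confirm that this layer alone holds practically no cells for the full day. Then give the gold a thiol-nitrilotriacetic acid linker, add nickel, and catch L1 by a His tag at the end that normally meets the membrane.

Now you can calculate the dose. Divide 1.155 million by the squared spacing in nanometers to get molecules per square micrometer, assuming one on each dot. Begin near the native density and go down until attachment fails. Draw separate curves for neurons, other cells and axon length. If there is a range where neurons grow and the others drop away, that is the loading to test on an equally passivated electrode.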